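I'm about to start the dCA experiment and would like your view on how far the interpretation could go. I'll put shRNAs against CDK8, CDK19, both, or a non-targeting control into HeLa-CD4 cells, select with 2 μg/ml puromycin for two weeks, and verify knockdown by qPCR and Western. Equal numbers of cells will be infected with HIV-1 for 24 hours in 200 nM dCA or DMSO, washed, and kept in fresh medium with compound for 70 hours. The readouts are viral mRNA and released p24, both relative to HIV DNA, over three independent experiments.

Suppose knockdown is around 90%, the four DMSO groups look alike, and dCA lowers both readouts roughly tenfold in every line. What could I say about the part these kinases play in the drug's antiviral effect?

The logic is that if dCA suppressed HIV by inhibiting CDK8 or CDK19, removing the kinases should itself lower viral output and leave less for the drug to do. The double knockdown covers redundancy between them. Neither prediction is met in the supposed result.

The handling could mislead if puromycin, prolonged knockdown and four days of compound made the cells sick. However, all lines undergo the same selection, DMSO is matched, and the similar vehicle groups argue against meaningful harm from knockdown. Dividing by HIV DNA largely corrects for lost cells. Toxicity would have to cut output per viral genome by 90%, equally in every line, which is unlikely at 200 nM dCA and would probably be obvious in cell counts and host transcripts.

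The shRNA vector could also do more than its intended job. If it is lentiviral, its integrated HIV-derived sequences can register in LTR or packaging-region PCR assays. This would distort the denominator but would not readily create a tenfold drug effect also seen in p24. An amplicon absent from the vector, checked on uninfected selected cells, removes the concern.

Finally, knockdown leaves about a tenth of the protein, which dCA could still inhibit. To explain the result, that remnant would have to sustain fully normal HIV expression, with no detectable change in drug response. This is possible with an enzyme in large excess, but it is the less likely reading.

The result would therefore support the conclusion that CDK8 and CDK19, singly or together, are not limiting for HIV expression in these HeLa-CD4 cells and are unlikely to mediate dCA's antiviral effect at 200 nM. That is consistent with action through Tat, without proving it or establishing the same in primary T cells. An unrelated CDK8/19 inhibitor that blocks kinase activity yet spares HIV would close the residual-enzyme gap.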